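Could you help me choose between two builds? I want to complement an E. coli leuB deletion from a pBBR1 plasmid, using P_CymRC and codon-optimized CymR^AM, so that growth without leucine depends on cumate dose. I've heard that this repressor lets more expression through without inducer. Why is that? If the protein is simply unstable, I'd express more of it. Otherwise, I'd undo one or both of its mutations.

The substitutions S110G and A171V are responsible, but how they weaken repression is unknown, so instability is no basis for choosing. Undo both, which lowers background and widens the dose response. Each raises leak alone in the canonical repressor, so don't stop at one. Keep P_CymRC and the codon-optimized gene, as this combination is tighter than even the canonical circuit. It is not fully off, and traces of LeuB could support growth. Build the Ser110/Ala171 version, then compare leucine-free growth against an empty-vector deletion strain, using ethanol alone and 2.5 to 200 µM cumate.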